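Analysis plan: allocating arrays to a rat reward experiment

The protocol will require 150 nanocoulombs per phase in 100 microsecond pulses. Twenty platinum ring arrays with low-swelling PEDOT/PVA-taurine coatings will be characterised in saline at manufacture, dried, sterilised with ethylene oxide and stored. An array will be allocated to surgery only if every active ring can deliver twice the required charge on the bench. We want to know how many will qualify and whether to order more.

Drying and ethylene oxide treatment fall between the planned characterisation and surgery. They leave this coating with a reduced charge injection limit, so manufacturing data could qualify arrays that no longer meet the rule, and we would order too few. Screening by charge storage capacity would not catch this, because it shows no change at first.

Eligibility will therefore rest on sterilised, aerated arrays that have spent 24 hours rehydrating in buffered saline. Each ring will receive charge-balanced biphasic pulses of increasing amplitude at the protocol's phase width. Its maximum current is reached when the end-of-phase cathodic voltage, corrected for access voltage, equals −0.6 V against Ag/AgCl. Multiplying by 100 microseconds gives its charge allowance, which must be at least 300 nanocoulombs. No assumed percentage loss will substitute for this measurement.

Passing on the bench does not establish safety in tissue, so polarisation will be checked again after implantation, under light anaesthesia. We will count the arrays that pass after rehydration and order replacements for the shortfall.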